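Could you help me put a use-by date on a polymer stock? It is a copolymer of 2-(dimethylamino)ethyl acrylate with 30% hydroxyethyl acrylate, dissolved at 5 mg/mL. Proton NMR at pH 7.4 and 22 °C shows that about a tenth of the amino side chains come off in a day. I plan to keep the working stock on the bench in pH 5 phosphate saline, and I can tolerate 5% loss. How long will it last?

Allow about three days, and confirm this by NMR in your storage buffer, sampling several times on day one. Scaling with hydroxide would promise months, but this polymer's initial hydrolysis slows only six- or sevenfold between pH 7.4 and 5, instead of 250-fold. Calculate the limit as −ln(1 − 0.05)/k1, where the initial rate constant k1 is roughly 0.016 per day at pH 5. Shorten it if the stock starts partly hydrolysed. A slower phase follows after about a day, but claim extra time only after measuring both rates at pH 5.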